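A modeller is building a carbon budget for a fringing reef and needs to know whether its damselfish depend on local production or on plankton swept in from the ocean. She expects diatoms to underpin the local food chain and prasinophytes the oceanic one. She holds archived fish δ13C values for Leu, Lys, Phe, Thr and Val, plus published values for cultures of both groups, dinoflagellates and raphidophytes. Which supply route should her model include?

Fish cannot make essential amino acids, so they inherit algal values largely unchanged. Write the value of amino acid i as

x(i) = b + f(g,i) + noise,

where b is the local baseline and f is the biosynthetic offset of algal group g. Subtracting the sample's mean over panel P cancels b:

c(i) = x(i) − mean of x over P.

Cultures and fish must therefore share P. Centred values sum to zero, so one column can be discarded harmlessly, but an unmeasured amino acid removes a real dimension. Groups distinguished mainly along that dimension then collapse together.

Isoleucine supplies that dimension for diatoms and prasinophytes. They overlap on her five amino acids, whereas all four groups separate if Ile replaces Lys. Merely matching columns could thus erase the difference between her two routes.

This is known from a single library, so she should run linear discriminant analysis on her cultures with and without Ile, recentring each time, and compare cross-validated errors for that pair. If it merges, she must measure Ile or pool the pair and leave the route unresolved. Even with Ile, assignments indicate resemblance and cannot serve as budget fractions.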